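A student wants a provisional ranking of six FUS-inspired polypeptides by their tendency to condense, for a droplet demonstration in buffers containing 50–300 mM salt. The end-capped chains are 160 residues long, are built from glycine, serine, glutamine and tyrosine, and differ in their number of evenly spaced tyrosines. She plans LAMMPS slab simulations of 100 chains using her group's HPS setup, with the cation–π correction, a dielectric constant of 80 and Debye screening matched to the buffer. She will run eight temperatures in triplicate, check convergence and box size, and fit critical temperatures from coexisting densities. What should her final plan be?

The ranking should be governed by tyrosine content. In the usual HPS scales, tyrosine is stickier than glycine, serine or glutamine, so critical temperatures will very probably rise with tyrosine number. Equal chain lengths and even spacing leave little room for length or clustering to produce that trend instead. The model may understate aromatic attraction, but that would mainly alter the gaps between sequences while preserving their order.

The electrostatic settings look consequential but have nothing to act on. These capped chains carry no charges, so the dielectric constant and Debye length do not enter their interactions, and without arginine or lysine the cation–π correction is also idle. Simulations at 50 and 300 mM would therefore agree by construction, which would say nothing about salt sensitivity in the tube. Real salt can shift the solubility of neutral chains, but for an ordinary salt such as NaCl over this range, the effect is likely to be modest and in the same direction for all six. A reversal within such a closely related series seems unlikely.

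A slowly relaxing slab could pass for a stable condensate, and a small box could distort coexistence near the critical point. The planned convergence and box-size checks address both risks, while triplicates will show whether neighbouring sequences can be distinguished. Real tyrosine-rich chains might also gel or aggregate in ways HPS cannot represent, although that concerns the appearance of the droplets and goes beyond what a provisional ranking claims.

She should proceed as planned, using one screening length from the buffer range for all six sequences. The fitted critical temperatures will provide a relative order for choosing demonstration samples, with overlapping estimates treated as ties.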